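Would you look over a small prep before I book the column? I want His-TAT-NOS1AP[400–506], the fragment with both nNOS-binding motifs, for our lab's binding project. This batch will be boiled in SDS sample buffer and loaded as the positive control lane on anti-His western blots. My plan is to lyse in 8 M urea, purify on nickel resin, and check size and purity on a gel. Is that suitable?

An anti-His blot reports the tag on an SDS-denatured chain, so its signal does not depend on the protein binding a partner. Purification history matters for this fragment when its weaker motif must occupy the nNOS PDZ pocket, where denaturing preparations compete about thirtyfold more weakly than native ones. Your batch goes straight into boiling sample buffer and never has to bind nNOS at all. Go ahead with the urea prep, confirm a clean band of the expected size, and aliquot it at a loading that gives an unsaturated signal.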